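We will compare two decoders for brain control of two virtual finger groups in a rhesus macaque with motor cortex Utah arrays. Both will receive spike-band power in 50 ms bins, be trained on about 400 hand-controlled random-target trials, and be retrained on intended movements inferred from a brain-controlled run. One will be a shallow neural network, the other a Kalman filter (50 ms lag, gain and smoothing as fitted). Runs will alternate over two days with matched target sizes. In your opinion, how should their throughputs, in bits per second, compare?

With target sizes matched, I expect throughput to depend mainly on how quickly each decoder reaches a target and stops there. A linear Kalman filter has one fixed compromise between speed and steadiness, so the smoothing that suppresses noise during holds also slows movement. A shallow network can learn to keep output near zero at rest while producing high velocities when intent is strong. Retraining on inferred intent should help both without removing that difference.

Could the network overfit 400 trials? Those supply roughly ten thousand bins, which should be adequate for a small, regularised network with two outputs, especially with the monkey correcting errors online.

I also wonder whether leaving gain and smoothing as fitted handicaps the filter. Tuning them and the lag could narrow the gap, but extra gain also amplifies jitter and overshoot. That limits claims about the best possible Kalman filter without undermining the comparison as specified.

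I expect the retrained network to have higher throughput on both days, by roughly 30 to 60%. As a rough illustration, that would be a little over 2 bits per second against about 1.5, mainly through faster movements with comparably good stopping.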